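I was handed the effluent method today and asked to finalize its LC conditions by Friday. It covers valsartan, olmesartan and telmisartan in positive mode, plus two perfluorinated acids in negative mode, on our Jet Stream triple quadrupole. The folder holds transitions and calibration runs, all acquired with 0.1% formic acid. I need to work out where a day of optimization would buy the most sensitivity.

I'll spend that day trying 1 mM ammonium fluoride in place of the acid. Keeping formic acid just because I monitor [M+H]+ could forfeit about 90% of the signal for most sartans. The perfluorinated acids would be poor guides, since I expect them to move only 20–40%.

I'll run a mixed standard repeatedly in both eluents, with wide windows and a thorough flush at the changeover, then take the fluoride-to-acid ratio of mean areas for every analyte. Injecting 2 µL at 5 ng/mL should leave room for a tenfold rise. That figure isn't widely verified, so my own ratios will decide.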